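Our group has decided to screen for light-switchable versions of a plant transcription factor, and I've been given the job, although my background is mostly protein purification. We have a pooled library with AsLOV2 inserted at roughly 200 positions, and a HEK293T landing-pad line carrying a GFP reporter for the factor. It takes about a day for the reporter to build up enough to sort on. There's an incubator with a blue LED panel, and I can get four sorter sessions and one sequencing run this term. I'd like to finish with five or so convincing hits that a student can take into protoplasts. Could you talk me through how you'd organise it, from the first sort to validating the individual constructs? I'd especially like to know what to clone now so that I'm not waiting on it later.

I'd sort into GFP bins after parallel light and dark treatments, since with only 200 variants you can measure them all. Integrate the library, select, and keep at least 500 cells per variant throughout. First, use an analyser to confirm that the unmodified factor activates the reporter and is unaffected by your light. Start around 1 mW/cm², pulsed, for 24 hours, and check the medium temperature.

Use session one to collect integrated cells by their marker, regardless of GFP, so you keep switches in both directions. Use two and three for independent replicates, sorting lit and foil-wrapped cultures into four bins each, with about 200,000 cells per bin where possible. Keep the fourth spare. Sequence every bin and the input together, after checking that your amplicons or barcodes identify the insertion site.

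Rank variants by their reproducible light versus dark shift, favouring clusters of neighbouring positions. Retest 10 to 15 individually on the analyser, in three experiments, and blot for expression. Your five should switch reproducibly and lose that response with a dark-state mutation. I'd use Q513L, which disrupts signalling from the flavin to the J-alpha helix, because the usual Cys450 mutants can still switch over a day of light and make a real hit look like an artefact. This varies between constructs, so check that each Q513L version stays near its parent's dark output in both light and dark.

Clone now the unmodified and inactive factor controls, acceptor vectors for both the landing pad and protoplasts, and a plant luciferase reporter with a normaliser. Prepare wild-type, Q513L and I539E LOV cassettes (full-length phototropin numbering), plus C450A as a backup, with matching ends, so each hit needs only one assembly. Have the student test the unmodified factor in lit protoplasts meanwhile, because plants have their own blue-light responses.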